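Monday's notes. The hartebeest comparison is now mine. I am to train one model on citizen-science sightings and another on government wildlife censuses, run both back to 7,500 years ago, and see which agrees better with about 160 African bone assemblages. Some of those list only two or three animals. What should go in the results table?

I'm tempted to delete the sparse assemblages, but for Holocene hartebeest that pushes specificity, AUC and the true skill statistic down, while sensitivity and precision tend upward. Differences between training sets persist, so the useful question is whether my winner keeps winning. I'll score everything first, then reuse the identical predictions with minimums of three, five and eight species. Each round needs its prevalence, since that alone can raise precision. All four rounds go in the table, and I'll name a better dataset only if it leads throughout.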